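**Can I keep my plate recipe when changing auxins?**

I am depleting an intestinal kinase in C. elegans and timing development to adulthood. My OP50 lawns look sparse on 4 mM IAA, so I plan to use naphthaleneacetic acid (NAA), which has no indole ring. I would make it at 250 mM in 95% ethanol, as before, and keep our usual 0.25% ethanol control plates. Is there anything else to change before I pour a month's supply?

**Best answer:** You could end up blaming the kinase for a delay caused by hunger. Do not expect NAA in ethanol to bring the lawn back. At 4 mM, bacteria tend to do worse on either free acid than on water-dissolved K-NAA, the potassium salt, even though NAA and K-NAA supply the same active ion. Support for this is thin, and whether ethanol or the acid form is responsible is unsettled, so inspect identically seeded plates yourself.

Pour a small batch first. Make 250 mM K-NAA in water and use 4 mL per liter for 1 mM, moving up to 16 mL only if too much kinase remains.

Keep IAA in that pilot. The two auxins can give different developmental phenotypes, and neither always wins. Time tagged and untagged worms on both, particularly before believing a slight or absent delay. Equalize uneven food with concentrated OP50.

Also fix your control. Your 4 mM plates contain 95% × 4/250 = 1.52% ethanol, about six times what your control contains. Match the ethanol at each IAA dose, and pair K-NAA with plain plates.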